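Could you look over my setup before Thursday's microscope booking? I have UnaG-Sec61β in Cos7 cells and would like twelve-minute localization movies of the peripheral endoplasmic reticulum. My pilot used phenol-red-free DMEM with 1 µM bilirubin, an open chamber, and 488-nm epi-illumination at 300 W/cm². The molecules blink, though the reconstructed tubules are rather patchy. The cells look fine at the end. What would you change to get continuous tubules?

Change the medium first by adding an oxygen scavenger. An open chamber seems kind to cells, but oxygen makes UnaG switch off about five times faster, so many molecules are too faint to find. Prolonged exposure in air can also freeze cells that still look fine. With scavenger and bilirubin, blinking should outlast your movie, and the cells should survive for hours.

1. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, since the enzyme produces acid.
2. At the microscope, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. If spots overlap, reduce bilirubin further and keep the oxygen out.
3. Use plenty of buffer and your present intensity, with exposures above 150 ms when precision matters most. Counts will settle at about half their starting level.
4. Check that photons per event exceed those in a dish without enzymes.
5. Restore growth medium, then compare organelle movement, shape and viability staining with unlit cells over several hours.

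Survival evidence is limited and doesn't establish normal physiology, so be careful with anything oxygen-dependent.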